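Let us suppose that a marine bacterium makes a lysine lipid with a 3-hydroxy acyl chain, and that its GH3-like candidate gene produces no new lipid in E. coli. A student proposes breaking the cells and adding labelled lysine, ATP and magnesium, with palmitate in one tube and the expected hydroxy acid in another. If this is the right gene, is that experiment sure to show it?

No, but stopping at intact cells risks throwing away the right gene. The precedent is an ornithine enzyme, Singulisphaera OlsH. It works clearly in supplemented lysate, yet can look silent in E. coli, though that observation is thinly documented. Its hydroxy-acid signal is also far weaker than its palmitate signal, which is why both tubes matter. A lysine enzyme may have different preferences.

So run the student's experiment beside empty-vector lysate, and pursue any product the control lacks. If both tubes are blank, check soluble expression, try other substrates and run a known active enzyme before giving up the gene.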